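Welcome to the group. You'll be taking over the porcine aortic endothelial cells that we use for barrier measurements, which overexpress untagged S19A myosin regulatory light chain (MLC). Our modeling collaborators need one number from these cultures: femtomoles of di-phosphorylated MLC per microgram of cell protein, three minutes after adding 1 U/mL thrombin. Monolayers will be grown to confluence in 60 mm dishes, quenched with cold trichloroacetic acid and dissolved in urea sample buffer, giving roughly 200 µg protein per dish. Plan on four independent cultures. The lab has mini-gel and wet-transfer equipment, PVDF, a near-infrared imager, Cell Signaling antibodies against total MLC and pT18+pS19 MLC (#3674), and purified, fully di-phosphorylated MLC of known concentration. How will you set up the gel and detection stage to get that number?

My first thought is ordinary SDS-PAGE, with a dilution series of the purified protein beside the lysates and #3674 for detection. That works if the signal means the same thing in both kinds of lane. But the standard contains only di-phosphorylated MLC, whereas your lysate band would also contain unphosphorylated and mono-phosphorylated MLC, including plenty of S19A, which is untagged and will run with the endogenous protein.

Could the mutant contribute signal? It cannot be phosphorylated at residue 19, but Thr18 is still available, and thrombin activates kinases that can modify it. An antibody against the double site may also bind pT18 next to an alanine. I don't know that this one does, but with overexpression even modest recognition could inflate the answer while the standard curve looked perfect. An unstimulated control wouldn't expose that, since both signals could rise with thrombin, and the total MLC antibody couldn't tell them apart within one band. So I want to separate the forms by phosphorylation state first. Phos-tag acrylamide does that in your mini-gel equipment for the price of one reagent.

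The standard would also transfer and bind to PVDF without any surrounding cell protein, which could change its signal per femtomole. That is cheap to address by spiking. Phosphate loss during harvest worries me little, because cold trichloroacetic acid stops phosphatases quickly. Material isn't limiting either, as 200 µg allows about ten lanes at a typical 20 µg load.

I'll therefore run manganese Phos-tag gels, with the usual EDTA soak before wet transfer, and put standards in the same urea buffer on every blot. I'll detect with #3674 and a near-infrared secondary, quantify only the di-phosphorylated band within the linear range, and divide femtomoles by micrograms loaded for each of the four cultures. A lysate lane spiked with a known amount of standard will check band position and recovery. I'm fairly confident this gives your collaborators the right quantity whether or not the antibody recognizes the mutant.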